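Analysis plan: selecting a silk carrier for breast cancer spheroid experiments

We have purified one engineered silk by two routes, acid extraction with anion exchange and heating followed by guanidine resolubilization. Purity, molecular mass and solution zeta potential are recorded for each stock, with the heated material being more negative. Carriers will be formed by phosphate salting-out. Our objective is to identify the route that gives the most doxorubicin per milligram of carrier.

Routes will be ranked using finished spheres. Solution charge will not count, because less negative, acid-extracted silk can assemble into particles roughly twice as negative that bind substantially more drug. Support for this is limited, so both routes will be tested.

We will measure sphere zeta potential in 10 mM NaCl and incubate 1 mg overnight in 1 ml of aqueous doxorubicin at 25 µg/ml. The deciding endpoint is (initial − supernatant concentration) × volume / sphere mass. Acid stock reprocessed through guanidine will require its own measurements, since matching appearance does not establish matching loading.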